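To learn whether a helicase can get past a protein on DNA, biochemists measure how much DNA it unzips. But the enzyme must first climb on. An obstacle installed too early probably interferes with this, and the reduced yield is misread as an inability to pass.

To learn whether a phage reproduces in a bacterium, microbiologists look for holes in a bacterial lawn. Those require infection to spread repeatedly through agar, so a phage can yield progeny and leave no hole. Each method tests two things while appearing to test one.

Exercise.

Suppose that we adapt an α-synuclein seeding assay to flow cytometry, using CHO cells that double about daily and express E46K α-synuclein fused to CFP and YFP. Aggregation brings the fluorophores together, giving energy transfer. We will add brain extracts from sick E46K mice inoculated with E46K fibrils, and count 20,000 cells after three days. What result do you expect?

Solution. Seeding is the activity of interest, like bypass or phage reproduction. The second thing tested is whether reporter aggregates accumulate in a growing culture. Changing the detector leaves that requirement in place, so suspect a count near background that understates the seeds present.

In HEK293T cells, a matching E46K–YFP reporter can miss these brain seeds entirely, possibly because cell division outpaces their growth. The working reporter there is full-length and combines E46K with the aggregation-promoting A53T. Whether this holds in CHO cells needs checking. Build both fluorescent partners as E46K,A53T, and compare them with the E46K pair on brain confirmed to contain aggregates. Keep the pair that best separates that brain from control-inoculated brain.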